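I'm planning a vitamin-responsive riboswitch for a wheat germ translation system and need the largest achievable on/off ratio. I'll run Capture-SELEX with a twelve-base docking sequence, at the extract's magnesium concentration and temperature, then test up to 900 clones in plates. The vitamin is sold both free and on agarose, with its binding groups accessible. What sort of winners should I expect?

**Accepted answer:** Most people would ask whether the RNAs will meet different magnesium levels in the assay, but you have matched those.

Look instead at the gap between the library you start with and the part your method can pick up. If pickup varies among sequences, some are depleted regardless of merit, and a bigger screen mostly finds the same survivors. Something similar can happen when an even pool of synthetic DNA is cloned into bacteria. Designs go missing, nobody is sure why, and more colonies do little to recover them.

In your case the mechanism is known. An aptamer that uses those twelve bases in its own fold docks badly and gets rinsed out. I'd expect responsive RNAs, but possibly a lower maximum than your library could deliver. In yeast, the excluded group can contain the top regulator. That evidence is slim, so treat it as a suspicion for extract.

To check, put half the library through about ten rounds on the vitamin agarose, preclearing on blank resin and eluting with roughly 500 µM free vitamin. Test 100 clones per pool from both arms, then devote the spare wells to late column rounds, however flat their averages. A switch present at 1% takes about 300 clones to find reliably. Retest any outlier and see whether it hybridises to your capture oligonucleotide.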